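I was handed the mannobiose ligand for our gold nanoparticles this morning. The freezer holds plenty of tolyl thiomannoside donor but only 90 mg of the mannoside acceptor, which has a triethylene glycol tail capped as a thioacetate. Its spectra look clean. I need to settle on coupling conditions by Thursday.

My first instinct is to dissolve both sugars together and add NIS/TfOH. But that tail is a thioester, and a reagent that attacks the donor's sulfur will probably find this one too. I could lose my acceptor and get next to nothing. Adding p-TolSCl/AgOTf to the same mixture carries the same risk.

So I need the thiophile used up before the acceptor goes in. I'll dry the donor over sieves in dichloromethane, chill it to −78 °C, and add 3 equivalents of AgOTf followed by 1.0 of p-TolSCl, with no excess. When the color has faded and TLC shows no donor, I'll trickle in 0.9 equivalent of acceptor, allow an hour to reach −20 °C, and quench the finished reaction with diisopropylethylamine.

That could give around 70%, though there is little precedent and my linker may behave differently. I'll try 10 mg first, checking the product mass and the S-acetyl singlet near 2.3 ppm. If the activated donor won't last, I'll switch to an imidate.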